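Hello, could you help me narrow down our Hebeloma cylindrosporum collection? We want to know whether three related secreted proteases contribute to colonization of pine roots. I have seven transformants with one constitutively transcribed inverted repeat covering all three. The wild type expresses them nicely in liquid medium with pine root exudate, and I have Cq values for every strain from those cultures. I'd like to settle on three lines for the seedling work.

Put all seven on pine first, with wild-type and empty-vector controls and at least three biological replicates. Exudate cannot stand in for living roots, where a protease silenced in liquid might return to normal or higher expression. This is poorly explored in mutualists, so check directly. Harvest early and established mycorrhizas, quantify each protease against fungus-specific references, and compare with wild type from the same harvest. Select your three on those individual values, because an average can hide an escaping gene. Should the same protease escape throughout, rebuild the repeat or narrow your question.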